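Fast flow through a coated filtration membrane is easily mistaken for good performance. It may instead mean that part of the coating is missing. Freshly deposited layers of molybdenum disulfide and charged polymer can lift in water if never dried, probably because they sit too loosely on the support.

Plant biologists meet a more abrupt loss when freezing an aphid to learn which leaf cell it is feeding from. A direct stream of liquid nitrogen tends to carry off the insect and pull out its mouthparts, so they pour onto the leaf's other face. In each case, a liquid applied for preservation removes the object of interest.

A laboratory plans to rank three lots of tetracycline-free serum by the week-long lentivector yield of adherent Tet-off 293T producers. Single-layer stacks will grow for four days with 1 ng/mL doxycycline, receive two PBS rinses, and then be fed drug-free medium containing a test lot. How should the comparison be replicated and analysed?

Replication must overcome whatever variation handling introduces, and here each vessel's lightly bound contents are flushed before the test begins. Where adhesion is marginal, small differences in pouring can produce large differences in what remains. The monolayer resembles the fresh coating, while the PBS acts like the nitrogen stream. Washed producers tend to deliver less vector overall, and less reproducibly, probably because the layer is loosened. A good serum could be rejected because its stacks were rinsed more roughly.

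The aphid must be frozen and so needs shielding, but this rinse can simply be deleted. With only 1 ng/mL doxycycline, medium replacement alone induces production. Drain each stack gently and promptly refill it, slowly, with warm test medium at 0.2 mL/cm². Discard and refeed after 24 hours, and collect daily from 48. Start with three unrinsed stacks per lot, adding more if their spread requires it. Record detached cells, and rank the lots by the sum of titer times harvest volume per unit growth area.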